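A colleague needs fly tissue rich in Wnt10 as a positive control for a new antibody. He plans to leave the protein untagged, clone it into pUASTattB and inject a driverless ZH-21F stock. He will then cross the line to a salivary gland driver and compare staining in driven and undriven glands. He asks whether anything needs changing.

Most people would inject as planned and, if no line appeared, try more embryos, less DNA or 18°C. However, untagged Wnt10 in this vector can be lethal at larval or pupal stages before any driver is introduced, and those adjustments do not overcome that. Nor does simply moving the plasmid to ZH-86Fb.

He should use pJFRC81-Insulated-GGA at ZH-86Fb, a combination that produces lines for Wnt10 and the other six fly Wnts. If background expression from the promoter is what kills, the insulators may work by damping it. Plain pJFRC81 is not the same plasmid.

The lethality is not uniform across labs, as some make usable Wg lines in pUASTattB. He should therefore follow about 250 injected embryos through to larvae, pupae, adults and founders, next to a lacZ control in the same backbone and site. A large excess of deaths with no founders would mean rebuilding. Any line should be tested for viable homozygotes, and for transcript with and without Gal4 before undriven glands serve as his baseline.

I recommend that he switch both vector and site before cloning.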